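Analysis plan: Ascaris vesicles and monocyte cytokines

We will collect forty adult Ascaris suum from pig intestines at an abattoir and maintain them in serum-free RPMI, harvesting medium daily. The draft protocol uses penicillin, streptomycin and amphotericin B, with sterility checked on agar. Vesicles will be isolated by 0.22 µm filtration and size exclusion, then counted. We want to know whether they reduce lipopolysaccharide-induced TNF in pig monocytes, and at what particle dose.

Only harvests that test negative for mycoplasma will enter the analysis. These wall-less bacteria can survive washing and the drafted drugs, escape agar and endotoxin tests, and co-purify with vesicles. They could distort both dose and response by adding particles and stimulating TLR2.

Worms will therefore receive four 15-minute and three one-hour washes in fresh 0.9% saline at 37 °C, containing 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Culture medium will contain all four at half strength, renewed daily for at most three days. Ciprofloxacin provides the mycoplasma control and will never be omitted.

Each day's harvest must pass mycoplasma PCR and plating, and days will be pooled only after showing similar activity. We will report every exclusion, along with endotoxin per well, calculated as stock concentration times the fraction of well volume added. Controls will comprise vesicles alone, vesicle-depleted fractions and processed worm-free medium.

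Because evidence for this regimen is limited, a pilot will compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin.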